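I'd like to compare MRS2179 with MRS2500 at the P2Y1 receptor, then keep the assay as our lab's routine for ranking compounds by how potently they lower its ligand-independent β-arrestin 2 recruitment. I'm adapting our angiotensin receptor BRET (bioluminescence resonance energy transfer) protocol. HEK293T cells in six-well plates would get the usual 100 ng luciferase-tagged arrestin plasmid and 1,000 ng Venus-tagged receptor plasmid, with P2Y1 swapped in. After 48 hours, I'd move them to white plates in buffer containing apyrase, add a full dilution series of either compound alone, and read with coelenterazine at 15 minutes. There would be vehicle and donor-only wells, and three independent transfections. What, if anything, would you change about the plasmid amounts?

Your BRET ratio reflects how much of the tagged arrestin sits close to Venus. Keeping the donor scarce and the receptor abundant favours that, which helps when you need a basal signal large enough to lower.

Abundant receptor also produces bystander BRET, which donor-only wells won't remove. However, a constant offset changes the curve's floor without moving its midpoint, so it shouldn't disturb a potency ranking. Released ADP could imitate constitutive activity, but you have included apyrase, and both compounds carry monophosphate groups rather than the phosphate chains it cleaves.

The remaining issue is whether the concentration you add is the concentration the receptors see. Suppose a well holds 50,000 to 100,000 cells in 100 µl, each with a million accessible receptors. That is roughly 1 to 2 nM of binding sites. It would hardly affect MRS2179, with an affinity around 100 nM, but MRS2500 binds at around 1 nM and could be appreciably depleted. Those two should still rank correctly, yet their separation could shrink, and future potent compounds could bunch together at a limit set by the receptor. Your expression is unmeasured, so this is a risk that the estimate can't dismiss.

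Cutting the receptor plasmid would reduce depletion, but it would probably also shrink the basal recruitment you depend on. Putting fewer cells in each well reduces the sites while preserving the expression per cell, and mainly costs you light.

I would therefore keep 100 ng of arrestin and 1,000 ng of receptor plasmid. In the first transfection, run the MRS2500 series at both your usual cell number and a quarter of it, in the same volume. If the midpoints agree, carry on as planned. If the curve moves left, reduce the cells per well until it stops moving, and make that density your routine.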